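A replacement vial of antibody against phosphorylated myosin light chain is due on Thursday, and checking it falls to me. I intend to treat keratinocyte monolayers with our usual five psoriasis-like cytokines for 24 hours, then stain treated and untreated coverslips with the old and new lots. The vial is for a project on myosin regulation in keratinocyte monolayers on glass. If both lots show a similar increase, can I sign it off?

I should be clear about what this result will be used to claim. Cytokine-treated monolayers become misleading when someone takes them as a guide to myosin in epidermis. The mix raises light chain phosphorylation in monolayers but lowers it in reconstructed human epidermis at 24 hours.

Here the project is about monolayers on glass, and I am checking the antibody on that same material. No conclusion passes from one model to another. Whatever makes layered tissue behave differently, the rise on my coverslips is real, which makes it a suitable response for comparing two lots.

I'll do the ordinary side-by-side check. Coverslips from one plating will be fixed together and divided between the old and new antibodies at our working dilution. I'll keep the microscope settings constant, subtract background, and compare the staining pattern and the treated-to-untreated ratio for each lot.

I expect both to show brighter staining after cytokines. If they agree within our usual tolerance, I'll record the lot number and release the vial for use.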